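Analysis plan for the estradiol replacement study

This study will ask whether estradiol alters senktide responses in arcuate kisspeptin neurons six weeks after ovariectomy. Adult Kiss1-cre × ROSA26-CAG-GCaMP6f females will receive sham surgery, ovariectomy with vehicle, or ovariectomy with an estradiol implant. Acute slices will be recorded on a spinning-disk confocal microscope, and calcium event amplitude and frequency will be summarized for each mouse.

Excitation will be chosen only after slices from two or three mice in every arm have received the strongest planned stimulus. This pilot will use one setting that is unsaturated at rest, and will assess peak clipping and background-corrected fluorescence between events.

Calibrating on shams alone could truncate responses elsewhere, because in widefield slices from this cross, resting fluorescence is severalfold greater 5–19 days after gonadectomy. The effect has not been established at six weeks, under steroid replacement or with confocal optics, so the widefield procedure is our starting point, and estradiol will not be presumed to restore sham brightness.

One laser power will be retained if all arms remain unclipped and well above noise. Otherwise, power will be varied per slice at constant exposure and gain to align baseline histograms. The initial target will be a 90th percentile below 20,000 of 65,535, verified under stimulation.

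Amplitudes will be calculated as (F − F0)/F0, with F0 denoting resting fluorescence, and interpreted as sensitive to any resting calcium difference. We will report delivered power and bleaching by arm alongside the primary comparison.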